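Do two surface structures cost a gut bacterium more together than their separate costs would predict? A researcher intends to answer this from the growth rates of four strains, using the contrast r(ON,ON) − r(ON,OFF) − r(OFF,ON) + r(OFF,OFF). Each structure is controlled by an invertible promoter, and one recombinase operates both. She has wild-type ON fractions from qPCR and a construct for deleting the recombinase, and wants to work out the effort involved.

The contrast requires all four strains, so the scarcest sets the workload.

Let the ON fractions be a and b. Deletion freezes a cell's current state, so independent switches give probabilities ab, a(1 − b), (1 − a)b and (1 − a)(1 − b). Call the smallest p. The chance that n independent deletants all miss it is (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p).

If a = 0.02 and b = 0.15, then p = 0.003 and n is about 1,000. Shared ancestry worsens the odds. Because n is roughly 3/p, the useful move is to raise p: at 0.1, about 30 clones suffice.

A plasmid copy of the recombinase can do this by removing the native bias. Introduce it into any one deletant on a replicating vector, select until both switches are thoroughly mixed, and then grow without selection. Genotype verified plasmid-free clones, which are locked again. The effect has little supporting evidence across systems, so remeasure a and b before choosing n.

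Finally, check each strain for aggregation, which would distort rates derived from optical density.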